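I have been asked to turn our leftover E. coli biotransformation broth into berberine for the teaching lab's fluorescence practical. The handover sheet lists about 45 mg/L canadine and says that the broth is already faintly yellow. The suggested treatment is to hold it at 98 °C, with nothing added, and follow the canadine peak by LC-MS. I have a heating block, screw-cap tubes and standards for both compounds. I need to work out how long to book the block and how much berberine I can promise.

Book the block for two days, and let the berberine curve decide when heating ends. That has to be my rule, because the canadine peak would tell me to stop far too soon. Canadine must lose four electrons, and its signal goes at the first step. The material probably then sits in partly oxidized forms. In yeast broth, going from four hours to 36 can give around four times the product. I cannot assume that figure for a bacterial medium, so I need my own curve.

First, I will measure canadine (S0) and berberine (P0) in unheated broth. The yellow color could mean that some product is there already, and I must not credit that to heating.

Second, my standards need to reach the theoretical ceiling, which in mg/L is 0.99 × S0 + P0. That is about 45 mg/L plus the starting berberine.

Third, I will fill capped tubes to the same level, so that each has equal air above it, and heat them at 98 °C. I will take triplicates at 0, 4, 12, 24, 36 and 48 hours.

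Fourth, I will convert remaining canadine (S) and berberine (P) to molar units. Consumption is 1 − S/S0, net yield is (P − P0)/S0, and the unaccounted pool is S0 − S − (P − P0). For now, that pool goes in my notebook as possible product.

Fifth, I will check whether berberine gains more than canadine loses over the late intervals, which would point to a reservoir of intermediates. I can also look for dihydro species at m/z 338.

Finally, I will stop once samples many hours apart show no rise beyond replicate error, continuing past 48 hours if necessary. Only then does the remainder count as loss.

I will promise no quantity yet. Even in yeast broths, net yield can be anywhere from a third to about 80%, for reasons that remain untested.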